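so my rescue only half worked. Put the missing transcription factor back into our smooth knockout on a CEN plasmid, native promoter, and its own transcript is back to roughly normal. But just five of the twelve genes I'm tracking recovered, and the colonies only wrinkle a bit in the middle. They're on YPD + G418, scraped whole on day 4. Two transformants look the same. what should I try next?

I'd integrate a single copy of the gene, ideally at its native locus. My best bet is that your colonies are mosaics. CEN plasmids get lost and vary in copy number, and G418 selection can weaken within a dense colony. A whole scrape can then show normal average transcript levels while many cells have none, and both transformants would behave alike.

To check quickly, sample the center and edge separately, plate for single colonies on YPD, and replica plate 100 to 200 of each onto G418. Substantial loss, especially at the smooth edge, supports mosaicism.

At the same time, grow the parent and knockout carrying empty vector on the same G418 plates, equally spaced, and photograph through day 6 or 7. If the parent also wrinkles poorly, the drug or slower growth is responsible, and your rescue may be better than it looks. Use that matched parent as the baseline for all twelve genes.

If the integrated copy still only partly rescues on plain YPD, sequence the insert, because normal RNA doesn't guarantee functional protein, and confirm that the allele came from your wrinkled parent. Then backcross or remake the knockout to test for a second mutation or aneuploidy, and check whether the deletion disturbed a neighboring gene.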